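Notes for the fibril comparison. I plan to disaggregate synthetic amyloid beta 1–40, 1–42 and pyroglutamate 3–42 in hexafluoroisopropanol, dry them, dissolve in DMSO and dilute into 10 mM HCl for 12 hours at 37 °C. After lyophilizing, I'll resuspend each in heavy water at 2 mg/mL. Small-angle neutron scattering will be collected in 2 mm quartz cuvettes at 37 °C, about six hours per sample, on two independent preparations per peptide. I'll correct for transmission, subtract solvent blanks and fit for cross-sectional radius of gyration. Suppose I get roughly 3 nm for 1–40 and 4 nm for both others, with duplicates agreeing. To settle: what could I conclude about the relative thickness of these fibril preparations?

The cross-sectional Guinier analysis I'm relying on was built for dilute rods that are much longer than they are wide and have reasonably uniform contrast. Amyloid fibrils suit it well: they are stiff, typically hundreds of nanometres long or more, and at 2 mg/mL occupy only about 0.15% of the volume. These peptides also have nearly the same contrast in heavy water.

Could my samples fall short of that ideal? The 1–40 peptide assembles more slowly and may retain monomer, but monomers scatter very weakly beside fibrils at low q. They would need to dominate the sample to distort the radius much, and I would then lose the rod-like region needed for the fit. Lyophilization could also encourage lateral association. Extensive clumping would show as a low-q upturn, whereas my values correspond to solid cylinders roughly 8.5 and 11 nm across, which are ordinary fibril dimensions. Modest pairing of filaments remains possible, but that would be part of the thickness of these preparations.

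I also wonder about six hours in the beam. Cold neutrons deposit very little energy in such samples, so radiation damage is not a credible source of a 1 nm difference. Heavy water and warmth can alter aggregation kinetics, but the radius would need to shift by about a third, and continued elongation of existing fibrils barely changes their cross-section. All samples get the same treatment, and comparing early and late frames would reveal any drift.

Given linear plots of ln(qI) against q² over a valid range, I can conclude that the 1–42 and pyroglutamate 3–42 preparations contain thicker fibrillar structures than the 1–40 preparation, by about a third in cross-sectional radius of gyration, and are not distinguishable from each other. These are scattering-weighted averages for the resuspended preparations, and they don't by themselves specify protofilament number.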